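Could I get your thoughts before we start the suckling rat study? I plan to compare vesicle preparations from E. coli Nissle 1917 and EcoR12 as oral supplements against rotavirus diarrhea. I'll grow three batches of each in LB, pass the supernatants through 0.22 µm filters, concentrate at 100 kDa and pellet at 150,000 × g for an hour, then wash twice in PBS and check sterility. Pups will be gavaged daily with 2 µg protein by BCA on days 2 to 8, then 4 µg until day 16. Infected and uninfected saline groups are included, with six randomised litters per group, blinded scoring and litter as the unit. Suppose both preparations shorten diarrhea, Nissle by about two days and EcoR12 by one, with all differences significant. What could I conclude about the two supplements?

I'll follow the material from flask to pup. Filtration removes cells and some of the largest vesicles, the 100 kDa step and washes remove most small proteins and medium components, and the spin collects vesicles along with other large structures. BCA then counts all the protein in that pellet, and this sets what each pup swallows.

My first thought is that equal protein need not mean equal vesicle numbers. If Nissle vesicles carry less protein each, those pups receive more particles. A difference of roughly twofold is plausible and might contribute to a one-day advantage. That would matter if I claimed that each Nissle vesicle is more potent. But the question concerns two supplements, and protein mass is a legitimate, reproducible way to define their doses. Particle number per microgram is then one of the properties of each product, and it cannot make the observed ranking false.

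I also consider what travels with the vesicles. Flagellar fragments, pili and protein aggregates can pass the filter and pellet, and flagellin is immunologically active. They could contribute appreciably, so attributing the benefit to vesicles alone would need further purification. Again, though, they are part of the preparation being tested. Live bacteria are excluded by filtration and the sterility check, and soluble LB carryover should be negligible after two washes.

I would conclude that both preparations shorten rotavirus diarrhea in suckling rats when given on this schedule, and that at equal protein doses the Nissle preparation works better, by about one day. That ranking is supported because the direct comparison between them is significant, as well as each comparison with infected saline controls. I would report it for these preparations and doses, leaving potency per vesicle and the identity of the active component as separate questions.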